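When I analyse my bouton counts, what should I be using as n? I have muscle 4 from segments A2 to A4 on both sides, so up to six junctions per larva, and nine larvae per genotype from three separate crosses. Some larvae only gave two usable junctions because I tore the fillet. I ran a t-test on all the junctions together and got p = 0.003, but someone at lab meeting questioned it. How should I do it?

Use the larva as your unit, so n is nine per genotype. Junctions from one animal share its size, history and dissection, so treating them as independent usually makes the p value too small. Average the junctions within each larva, then compare those means with Welch's t-test. If both genotypes were raised side by side in three rounds, use a linear model with genotype and round instead.

Keep the larvae with only two junctions, provided those were undamaged. Their means are just a little noisier. Bouton number varies by segment, though, so check that the tears haven't left one genotype with mostly different segments. A mixed model handles both issues, with genotype and segment as fixed effects and larva nested within cross as random effects. It is the better choice if the losses are lopsided.

Plot the larval means, coloured by cross, and check that the difference holds in all three. If it rests on one cross, set up more crosses at controlled density, as extra junctions won't help much. Check muscle area too, and normalize if it differs between genotypes.

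Report the difference with its 95% confidence interval, along with the numbers of junctions, larvae and crosses. Your p value will probably rise, but a consistent effect may well remain significant.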